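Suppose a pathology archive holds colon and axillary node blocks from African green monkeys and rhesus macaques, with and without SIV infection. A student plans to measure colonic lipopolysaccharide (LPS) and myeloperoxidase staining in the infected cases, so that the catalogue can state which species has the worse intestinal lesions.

**Would equal staining mean equal injury?**

It would not. Uninfected males from one captive green monkey population, and possibly others, match some chronically infected rhesus on both stains while having mostly unbroken epithelium and nearly clean nodes.

**What is the right comparison?**

Compare each case's positive area in the lamina propria with that of uninfected animals of its own species.

**What should the catalogue report?**

It should report a grade that weighs this difference alongside gaps in epithelial claudin-3 and microbial staining in the node. Grade the cases that way, without requiring all three findings.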